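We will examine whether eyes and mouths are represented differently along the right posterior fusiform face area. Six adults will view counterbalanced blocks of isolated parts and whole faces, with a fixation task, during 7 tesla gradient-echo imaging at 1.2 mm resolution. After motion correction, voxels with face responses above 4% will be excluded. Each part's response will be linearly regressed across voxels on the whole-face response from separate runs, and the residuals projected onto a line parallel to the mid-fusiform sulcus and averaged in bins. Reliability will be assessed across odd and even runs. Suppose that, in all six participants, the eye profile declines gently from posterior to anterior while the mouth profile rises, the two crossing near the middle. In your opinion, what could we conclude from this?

Each processing step does something besides its intended job. Motion correction blurs slightly, and the 4% cutoff removes some strongly responsive tissue along with veins. Both affect the same voxels for eyes and mouths, so they could weaken a gradient but would hardly create opposite ones in six people.

The regression deserves more thought, because whole faces contain both parts, and removing their pattern removes some real part signal. Could this manufacture the result? If eyes and mouths shared one spatial pattern, differing only in amplitude, their residuals would be scaled copies and would slope the same way. Opposite slopes require the original patterns to differ. Separate whole-face runs also avoid shared measurement noise. The regression can, however, make the profiles look more like mirror images than the raw responses are, and it centres each on zero, so roughly linear profiles will naturally cross near the middle.

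Given agreement between odd and even runs, the supported conclusion is that eyes and mouths are represented differently along this region, with a relative bias towards eyes posteriorly and mouths anteriorly. The crossing does not mark an anatomical boundary or show that mouths evoke the larger absolute response anteriorly.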